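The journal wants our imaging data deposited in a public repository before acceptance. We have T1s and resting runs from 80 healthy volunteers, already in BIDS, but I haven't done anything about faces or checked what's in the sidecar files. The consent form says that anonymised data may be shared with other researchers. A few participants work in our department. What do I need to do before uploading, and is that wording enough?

You need to deface the T1s, clean the metadata and get written confirmation from your ethics committee or data protection officer. That wording may not be enough, because "other researchers" doesn't clearly mean the public, and defaced scans can still count as personal data. Ask now, and meanwhile work on a copy:

- Run pydeface or mri_reface and inspect all 80 in 3D for remaining features or clipped brain. Check whether the resting runs cover the face too.
- List every unique sidecar field and value, then remove names, IDs, dates, serial numbers and revealing comments. Keep the acquisition parameters. Check NIfTI headers and scans.tsv too.
- Assign new random IDs, keep the key separately, and reduce participants.tsv to essentials, with ages banded.
- Leave out DICOMs, logs, undefaced derivatives and any git history, then rerun the BIDS validator.

Your colleagues could be recognised from age, sex and scan date alone, so ask them privately, through someone who doesn't supervise them, and omit anyone who declines.

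If open release is approved, OpenNeuro is the usual choice, but its CC0 licence makes release effectively irreversible. Otherwise, reconsent participants or use a controlled-access repository with a data use agreement, and put group maps on NeuroVault. Journals usually accept that when consent is the constraint, so check with the editor now.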